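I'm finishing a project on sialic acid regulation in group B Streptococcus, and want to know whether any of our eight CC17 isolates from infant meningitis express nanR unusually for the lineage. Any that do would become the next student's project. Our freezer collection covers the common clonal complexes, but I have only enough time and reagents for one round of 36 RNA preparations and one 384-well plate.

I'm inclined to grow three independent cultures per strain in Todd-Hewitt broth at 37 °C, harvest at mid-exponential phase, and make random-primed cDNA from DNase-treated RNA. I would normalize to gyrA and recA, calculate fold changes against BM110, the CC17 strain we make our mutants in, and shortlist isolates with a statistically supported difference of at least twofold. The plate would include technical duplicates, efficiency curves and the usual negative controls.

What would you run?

Your comparison would tell you which isolates differ from BM110, and that only answers your question if BM110 is typical of CC17. Being convenient for making mutants doesn't establish that. If its nanR expression happens to be threefold low, you could shortlist eight ordinary isolates and hand the student a peculiarity of the reference. I have no particular reason to think it is odd, but more BM110 replicates could never tell you.

Nine strains in triplicate use 27 preparations, leaving nine. Spending those on other clonal complexes would address differences between lineages, and a fourth culture of everything would only modestly improve precision. What you are shortest of is independent CC17 strains to define the usual range, especially as all eight candidates come from meningitis.

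The plate has room. Thirty-six samples, three genes and duplicates take 216 wells, leaving 168 for curves and negative controls. Two reference genes and DNase treatment reasonably cover loading and genomic carryover. Sugar depletion could alter nanR expression in late cultures, but your mid-exponential harvest should avoid that, with the conclusion limited to this growth condition.

I would run the eight isolates, BM110 and three more CC17 strains from the freezer, preferably unrelated carriage isolates, all in triplicate with your existing protocol. Calculate each strain's difference from the median of the twelve strain means, and apply your twofold and statistical criteria to that, treating BM110 as one member of the panel. Twelve strains give only a rough picture of the lineage, but an isolate standing clear of them is a credible project. If only BM110 stands apart, the shortlist is empty and your lab has learned something useful about its mutant background.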